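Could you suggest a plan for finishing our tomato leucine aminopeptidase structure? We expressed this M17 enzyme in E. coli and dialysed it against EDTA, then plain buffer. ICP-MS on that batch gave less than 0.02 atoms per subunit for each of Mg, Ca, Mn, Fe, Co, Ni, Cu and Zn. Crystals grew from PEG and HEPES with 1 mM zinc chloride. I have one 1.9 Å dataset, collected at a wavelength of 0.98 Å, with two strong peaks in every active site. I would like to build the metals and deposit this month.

The usual approach is to build the metal you added, and its weakness is that an M17 enzyme can carry manganese from E. coli through EDTA treatment and into the crystal. Zinc modelled over manganese refines acceptably at about 0.8 occupancy, and both give anomalous peaks at your wavelength. When the protein's starting metal content is unknown, the assignment therefore needs X-ray fluorescence and data on both sides of the zinc edge.

Your ICP-MS result removes that concern. The batch you crystallized had essentially no metal to carry over, and traces below 0.02 per subunit cannot account for two strong peaks. You then supplied zinc, so go ahead with zinc and the dataset you have.

1. Refine the protein with the sites empty, keeping Friedel mates separate in the data.
2. Calculate ordinary and anomalous difference maps, and place a zinc ion at each of the two peaks in every subunit.
3. Use zinc scattering factors, with f″ near 2.5 electrons at 0.98 Å. Restrain Zn–O distances gently to about 2.0–2.1 Å.
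4. Build the coordinating waters, including any bridging solvent that the density supports, and refine again.
5. Compare each metal's B-factor with those of its ligand atoms. If it is much higher, refine that site's occupancy separately, because the two sites need not have filled equally.
6. Confirm that the residual density around both ions is flat, validate the coordination geometry, and deposit.

Include the elemental analysis and the zinc concentration in your methods, since together they justify the assignment. Describe the structure as the zinc-reconstituted enzyme. Which metal it uses in the tomato plant is a separate question that this crystal cannot answer.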